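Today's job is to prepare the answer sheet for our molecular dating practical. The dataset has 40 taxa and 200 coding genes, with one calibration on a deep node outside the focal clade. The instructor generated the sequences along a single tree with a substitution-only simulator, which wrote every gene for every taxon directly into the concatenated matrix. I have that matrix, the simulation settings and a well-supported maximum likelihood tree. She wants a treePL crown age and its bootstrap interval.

Molecular dates rest on relative branch lengths. A crown age is approximately the calibration age multiplied by crown depth over calibrated node depth, both in substitutions per site. With real reads, assembly, alignment and sample filtering can alter that ratio, especially through divergent outgroups or patchy samples. The age can then move well beyond its bootstrap interval while the topology stays put. A lone outside calibration would normally send me off to date several differently processed matrices.

These sequences, however, came straight from a simulator without insertions or deletions. Nothing was assembled, every column is homologous by construction, and any completeness cutoff would keep all 40 taxa. Realigning could only reproduce or damage the true alignment. One matrix and an ordinary bootstrap will answer her question.

1. I will fit branch lengths on the maximum likelihood topology under the substitution model given in the settings, then root the tree correctly.
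2. I will define the crown and calibrated nodes by their descendant taxa, and enter the supplied calibration and alignment length in treePL.
3. I will run the priming step for optimization settings, then cross-validate smoothing over several orders of magnitude, widening the search if the best value falls at an edge.
4. I will date the best tree with the selected smoothing value and repeat the run to check that the optimization settles on the same answer.
5. I will draw 200 site bootstrap replicates, estimate their branch lengths on the fixed topology, and date each under the same calibration.
6. I will report the best tree's crown age with the 2.5th and 97.5th percentiles of the replicate ages.

The answer sheet will explain that this interval measures site-sampling uncertainty, given the topology, calibration and models. I can start the bootstrap this afternoon.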